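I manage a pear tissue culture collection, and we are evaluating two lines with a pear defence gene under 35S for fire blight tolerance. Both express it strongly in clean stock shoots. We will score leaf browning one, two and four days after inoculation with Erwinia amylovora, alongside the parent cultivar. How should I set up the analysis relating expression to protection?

Use expression values from the inoculated leaves on each scoring day. Stock shoots could misrepresent them, since 35S output can decline in Erwinia-infected pear and the parent may induce its own copy enough to catch up. With Pseudomonas, labs report decreases, stability and increases, for no known reason, so determine your lines' behaviour directly.

Sample all three genotypes, with matching mocks. Measure the gene's total transcript and protein against standards unaffected by disease. Then relate browning to the ratio of infected line to infected parent, claiming overexpression only on days when it clearly exceeds one.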